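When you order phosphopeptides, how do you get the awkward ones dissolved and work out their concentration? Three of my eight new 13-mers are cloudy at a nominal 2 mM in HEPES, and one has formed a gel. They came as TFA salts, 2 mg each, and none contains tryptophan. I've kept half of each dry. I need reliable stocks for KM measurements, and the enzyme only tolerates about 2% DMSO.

Check the pH first, because residual TFA can overwhelm dilute HEPES. Then test small dry portions by net charge, counting phosphate as minus two. Dissolve acidic peptides in dilute ammonium bicarbonate and basic ones in water or dilute acetic acid, sonicate, and add buffer last. Avoid strong base, which degrades phosphoserine and phosphothreonine.

For hydrophobic peptides and the gel, try 10 to 20 mM in neat DMSO, allowing 200 to 400 µM at 2%. Match DMSO across wells, and beware of cysteine or methionine oxidation. Check that dilutions stay clear.

Powder is often only 60 to 80% peptide, so spin the stocks and measure the supernatants. Digest an aliquot completely with alkaline phosphatase and quantify phosphate with malachite green, subtracting an undigested blank. Amino acid analysis is the fallback.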